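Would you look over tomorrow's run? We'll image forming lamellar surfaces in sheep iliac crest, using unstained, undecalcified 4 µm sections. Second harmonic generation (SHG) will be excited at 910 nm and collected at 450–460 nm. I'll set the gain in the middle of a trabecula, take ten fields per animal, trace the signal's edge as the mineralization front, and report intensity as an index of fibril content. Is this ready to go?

You're asking a single signal to report two things it doesn't directly measure. A proxy like that can hold within uniform material and then fail at a growing boundary, where order, packing and composition develop at different times.

At your surfaces, collagen molecules seem to become ordered before many fibrils form or mineral arrives. Expect deep osteoid to be brighter than the mature bone next to it, despite its far sparser fibrils. Mineral may be damping the bone's signal, though that is unproven and the size of the difference isn't established. As written, your gain could saturate the osteoid, your index would rank the regions backwards, and your front would sit toward the marrow by the band's width, a variable 8 µm or so.

Keep the optics, but revise the rest before you run. Set the gain on the osteoid, with bone in the same frame. Afterwards, take each imaged section itself for backscattered electron imaging or calcium and phosphorus mapping, without substituting its neighbor. Match the images by their osteocyte lacunae, since lining up outer edges could slide the osteoid onto the bone. Trace the front from mineral, and provisionally assign the bordering strip with SHG but little or no mineral to deep osteoid, accepting that some surfaces will have none. Report brightness simply as SHG intensity, and assess fibril content by transmission electron microscopy.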